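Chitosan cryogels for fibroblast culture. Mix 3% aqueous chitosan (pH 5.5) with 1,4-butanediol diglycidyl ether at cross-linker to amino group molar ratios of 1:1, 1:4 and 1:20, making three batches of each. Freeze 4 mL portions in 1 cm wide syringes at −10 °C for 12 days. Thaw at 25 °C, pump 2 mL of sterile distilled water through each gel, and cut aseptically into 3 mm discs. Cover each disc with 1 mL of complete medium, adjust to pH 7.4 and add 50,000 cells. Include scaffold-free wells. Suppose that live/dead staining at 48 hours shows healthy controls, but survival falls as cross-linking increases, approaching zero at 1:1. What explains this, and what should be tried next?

My first thought is that heavier cross-linking changes stiffness and uses up amino groups, which could weaken attachment. But fibroblasts tolerate very stiff surfaces, and poor attachment to chitosan usually gives rounded, living clusters at 48 hours. Near-total death makes me suspect something toxic.

How much epoxide could remain? A 3% chitosan solution contains roughly 0.15 M amino groups, so the 1:1 mixture starts with about 150 mM cross-linker. At pH 5.5 most amines are protonated and react poorly. Freezing concentrates the reagents, and 12 days allows a gel to form, but with two epoxides per amine at −10 °C, I expect plenty to be left over. The wash is only half a gel volume, too little to replace the pore liquid even once, let alone extract the walls.

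Each disc is about 0.24 mL and sits in 1 mL of medium. If just a tenth of the original cross-linker remains free, the cells meet roughly 3 mM of a bifunctional alkylating agent, which is ample to kill them. That dose falls with the cross-linker ratio, matching the trend, and scaffold-free wells never receive it. Epoxides tethered by one end could add contact damage, but the free compound can enter cells and probably matters more.

So the likeliest explanation is residual cross-linker leaching out, and I wouldn't reject the highly cross-linked scaffolds yet. I would flush them with tens of gel volumes, soak the discs for several days in repeated changes of water and PBS, and equilibrate them in medium before reseeding. Alongside that, I would put medium conditioned by original and thoroughly washed discs onto ordinary fibroblast monolayers. The original extracts should reproduce the graded killing, and washing should largely remove it. If extracts become harmless but cells on the discs still die, I would cap the tethered epoxides with alkaline glycine and wash again.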